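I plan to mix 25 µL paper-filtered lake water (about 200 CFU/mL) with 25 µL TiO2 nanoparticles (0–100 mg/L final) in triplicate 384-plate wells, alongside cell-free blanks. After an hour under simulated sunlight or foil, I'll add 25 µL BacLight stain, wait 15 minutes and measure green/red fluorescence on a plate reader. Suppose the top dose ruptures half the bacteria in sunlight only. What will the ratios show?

On the face of it, rupturing half the bacteria should let propidium iodide in and lower the green/red ratio at the top dose in sunlight, while the foil-covered wells stay unchanged.

That requires the cells to supply a good share of the fluorescence, though. At 200 CFU/mL, each well receives about five culturable bacteria. Total cells will be far more numerous, since most lake bacteria don't form colonies, but even a thousandfold excess gives only about 5,000 small cells per well. Plate-reader BacLight assays generally need roughly hundreds of thousands or more. Free dye, dissolved organic matter and particle scattering will dominate, and subtracting blanks leaves a ratio of two small, noisy numbers. TiO2 can also shift that background with dose, mimicking a response.

Concentrate the bacteria a few hundredfold and confirm that live and killed mixtures separate in the presence of TiO2, or count stained cells by microscopy or flow cytometry. As planned, the ratios will mostly reflect background and won't reliably reveal the 50% kill.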